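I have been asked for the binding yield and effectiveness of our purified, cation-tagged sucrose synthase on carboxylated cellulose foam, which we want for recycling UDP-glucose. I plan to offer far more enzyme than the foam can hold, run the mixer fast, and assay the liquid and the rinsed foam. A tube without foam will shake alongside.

That extra tube can't show me a loss that requires foam. With such glycosyltransferases loaded this way, about twice the share of activity leaves solution as of protein, so activity alone would double my yield and halve my effectiveness relative to a protein balance.

I'll measure both before and after, rinses included, and calculate each yield as amount removed over amount offered. For effectiveness, I'll divide the foam's activity by the product of bound milligrams and starting units per milligram. If dissolved units per milligram drop, I'll give both yields, marking activity yield "apparent" and effectiveness "protein-based."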